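Dear student,

Super-resolution imaging of silica nanoparticles is meant to tell us how many enter a cell. Yet particles lying closer than the microscope can resolve appear as one spot, so counting spots gives too few particles, each apparently too large. Any method has this weakness when the object it detects can hold more than the unit we care about. That brings me to your proposal.

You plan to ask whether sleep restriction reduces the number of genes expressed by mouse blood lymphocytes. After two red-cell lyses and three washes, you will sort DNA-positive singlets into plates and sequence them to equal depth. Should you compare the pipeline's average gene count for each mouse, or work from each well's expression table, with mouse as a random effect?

Your well corresponds to the spot, and the unseen neighbour would be a reticulocyte, a young red cell rich in RNA but without a nucleus. Reads spent on its globin are unavailable for detecting lymphocyte genes. If one group had more carryover, you could mistake that for a narrower transcriptional programme.

Unlike identical nanoparticles, however, these companions have a signature, so you can adjust for them afterwards. Take the second route, which lets you see it.

Your preparation can leave haemoglobin transcripts in roughly two wells out of five that pass quality control, far too many to dismiss as outliers. Levels can form distinct steps, probably reflecting co-sorted cells. Calculate each well's mean log-normalised expression of Hba-a1, Hba-a2, Hbb-bs and Hbb-bt, and set tier boundaries at the histogram's dips. Tabulate tiers by mouse and treatment, put tier in the gene-count model, and check whether the sleep effect survives in wells without globin.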